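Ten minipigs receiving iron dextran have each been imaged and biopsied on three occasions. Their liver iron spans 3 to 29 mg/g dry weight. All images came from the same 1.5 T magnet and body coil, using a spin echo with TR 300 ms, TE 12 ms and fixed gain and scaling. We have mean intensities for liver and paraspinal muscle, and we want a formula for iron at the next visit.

Regress ln(biopsy iron) on mean liver intensity alone. The reason follows from how the intensities arise.

Write liver signal as S = gL and muscle signal as M = gU, where g is scanner scaling and L and U are the tissue contributions, including noise. At a given iron level, let their small, independent fractional variances be Vg, VL and VU.

The fractional variance of S is approximately VL + Vg. In S/M = L/U, scaling cancels, leaving approximately VL + VU. Division thus trades Vg for VU, and pays only when the scanner varies more than the muscle reading does.

Fixed settings make Vg small, while VU remains. Muscle's long T1 may enlarge VU at short TR by weakening its signal, although that explanation is untested.

Signal falls as iron rises, and a useful empirical form is ln(iron) = a + bS, giving iron = exp(a + bS). Since experimental support is thin, also fit S/M and compare residual scatter. Verify with a phantom that g holds steady, because the calibration fails if it shifts.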